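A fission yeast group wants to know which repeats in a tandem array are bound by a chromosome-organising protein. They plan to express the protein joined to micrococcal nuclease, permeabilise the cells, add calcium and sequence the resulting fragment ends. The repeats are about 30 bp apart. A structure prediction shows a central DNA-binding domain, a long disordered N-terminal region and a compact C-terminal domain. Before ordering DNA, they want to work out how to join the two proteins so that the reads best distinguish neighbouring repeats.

Each informative fragment end records a place where the nuclease touched DNA. Its path from the motif runs through the binding domain, the intervening protein, the terminus and finally the linker. Shortening the linker changes only the last part.

Consider the disordered end first. A flexible chain's typical span grows roughly as the square root of its length. For an illustrative 100-residue tail, reducing a linker from 33 residues to 8 multiplies the span by √(108/133), or about 0.9. Little sharpening can be expected.

Now consider the folded end. At roughly 0.35 nm per residue, the two linkers stretch at most about 12 nm and 3 nm, and usually span much less. If the domain holds the terminus well off the DNA, the shorter one may prevent contact altogether. Shortening thus offers little at one end and risks the whole signal at the other. The procedure follows:

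1. Use the established 33-residue linker, retaining triple FLAG and cloning residues, with MNase residues 83–231.
2. Change the tagged end if a different pattern is needed. Try short linkers only beside the long one.
3. Confirm calcium-dependent cutting before deriving more strains. For an abundant factor, look for smearing by about 2.5 minutes, when free nuclear MNase does little.
4. Sample at 10–60 seconds and choose the best signal over background at known sites, since longer digestion accumulates background.
5. Compute S(i) = G × [c(i)/N − f(i)/M]. Here c and f are fusion and free MNase end counts at base i, N and M are their mapped fragment totals, and G is genome size.
6. Average S around strong, isolated, identically oriented motifs. Because one site can yield several peaks, interpret the array using this profile and individual motif mutations.

This geometry is a plausible model supported by only a few budding yeast factors, and intermediate lengths are untested. The gel check and timing should be established afresh in fission yeast.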